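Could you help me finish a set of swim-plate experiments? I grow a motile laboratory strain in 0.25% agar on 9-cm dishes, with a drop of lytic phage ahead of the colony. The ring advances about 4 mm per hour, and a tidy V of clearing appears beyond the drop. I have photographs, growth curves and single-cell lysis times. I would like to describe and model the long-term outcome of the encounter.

Wherever phage kills the bacteria, attractant goes uneaten, and that leftover attractant draws the neighboring fronts inward. Your V may therefore close, leaving a slim infection that rides along with the ring. Closure can take on the order of 15 cm, so your first priority is more room.

1. Passage cells from the leading edge until their speed stops changing, since faster mutants distort the ring.
2. Inoculate near one corner of a 24-cm plate, spot phage about 2 cm ahead, and cover with mineral oil to limit evaporation. Try a dilution series, because transport may need a few particles or thousands.
3. Photograph for about 48 hours. Subtract consecutive images to distinguish the advancing ring from lysis behind it.
4. Measure the gap at the ring. Report a steady outcome only once its width levels off and the infection moves as fast as the ring.

Then write reaction-diffusion-advection equations, taking particular care over the next two steps.

5. Calculate the coefficient of variation, CV, of your lysis times and use L ≈ 1/CV² sequential infected stages. One exponential stage can keep the V spreading artificially.
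6. Give nutrient R and attractant a their own equations. Combining them produces misleadingly straight edges.
7. Set lysis rate to ηf and burst size to 1+βf, where f = R/(R+K) and K is the growth half-saturation constant. Otherwise the starved interior clears too fast.
8. Let infected cells feed and swim, but not divide. Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊.
9. Fade out phage reactions below one virion per grid cell.
10. Fit χ and bacterial diffusion to ring speed, compare successive outlines, and predict another spot arrangement without refitting.

Transport can fail if stiff agar disrupts migration or infected fronts collide at wide angles. Limit your conclusions to days on uniform agar, leaving resistance and temperate phage aside.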